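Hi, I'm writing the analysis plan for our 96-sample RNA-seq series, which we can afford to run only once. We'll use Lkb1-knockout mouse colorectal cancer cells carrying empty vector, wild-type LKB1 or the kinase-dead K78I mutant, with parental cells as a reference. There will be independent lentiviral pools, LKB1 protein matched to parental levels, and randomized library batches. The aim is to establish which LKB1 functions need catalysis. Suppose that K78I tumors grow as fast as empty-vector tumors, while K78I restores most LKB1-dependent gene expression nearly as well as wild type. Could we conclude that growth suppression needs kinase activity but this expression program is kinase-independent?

Your design already handles several ways this result could mislead you. Independent pools guard against clonal quirks, randomized batches protect the expression comparison, and matching protein to parental levels makes rescue by gross overexpression unlikely. Empty vector also accounts for transduction and selection. Provided wild type suppresses tumors in the same experiment, the failure of K78I would support a need for normal catalytic activity.

The expression claim asks more of the mutant, because it requires K78I to have effectively no activity in your cells. Replacing the ATP-positioning lysine cripples a kinase, but does not guarantee that it is inert, especially when LKB1 is assembled with its activators STRAD and MO25. K78I could therefore differ from empty vector both by supplying a scaffold and by supplying a little catalysis. LKB1 acts through downstream kinases, including AMPK and the SIKs, so a small input could be amplified enough to restore much of transcription while falling short of what growth suppression needs. That would produce exactly your proposed result with both functions depending on catalysis.

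The tumor result cannot certify that the mutant is dead, since the two readouts may have different thresholds. Nor can additional sequencing replicates separate these explanations. Indeed, broad rescue should raise your suspicion, because much of LKB1's known influence on transcription runs through SIK phosphorylation of CRTCs and class IIa HDACs.

As designed, then, you would run a serious risk of calling a program kinase-independent when it merely needs very little kinase. Before spending your single run, reallocate some samples to a second, expression-matched mutant that disables a different catalytic element, such as D194A. Also compare AMPK and SIK-substrate phosphorylation in both mutants with empty vector and wild type under your sequencing conditions. Claim kinase independence only for genes rescued by both mutants while that signaling stays at empty-vector levels.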